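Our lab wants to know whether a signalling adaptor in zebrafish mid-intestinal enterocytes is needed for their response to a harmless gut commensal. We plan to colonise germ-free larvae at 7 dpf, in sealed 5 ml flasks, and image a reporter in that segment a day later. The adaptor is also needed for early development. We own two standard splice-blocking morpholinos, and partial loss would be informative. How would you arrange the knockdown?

Start from what the target cells do naturally. They sample the fluid outside them in large volumes, and a cell like that may need no help to acquire a normally excluded molecule. Most of what it drinks may remain in vesicles, but only a little has to reach the cytoplasm or nucleus.

For you, the flask water is the supply, and pinocytosis in the mid-intestine provides the entry. Overlooking this would leave you with egg injection, which disturbs development and has largely faded by day seven, or with gavage, which puts sterility at risk for every larva you handle.

Simply add the morpholino to the water. Ordinary oligo gives partial but functionally useful knockdown in these enterocytes, with no carrier. At 6 dpf, bring each flask to 20 µM from a sterile stock, which takes 100 nmol per 5 ml. Add the bacteria 24 hours later, and keep the oligo present until imaging, since persistence after washout is unknown. Run matched control-oligo flasks, and repeat with your second blocker.

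Only a few targets have been tried this way, and uptake in this segment may differ without a microbiota, so first confirm uptake and knockdown in your germ-free larvae. Soak a parallel batch in fluorescein-tagged oligo, sort the labelled cells from 50–100 intestines, and compare them with tagged-control cells by quantitative RT-PCR. Keep your conclusions to that segment.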